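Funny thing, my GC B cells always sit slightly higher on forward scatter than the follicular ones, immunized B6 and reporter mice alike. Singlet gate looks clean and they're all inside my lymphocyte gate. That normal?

Yes, that's normal. GC B cells are activated and many are cycling, so they're larger than resting follicular cells and sit higher on forward scatter, often with a little more side scatter too. Seeing it in both B6 and reporter mice with clean singlets is just what you'd expect.

Keep the lymphocyte and singlet gates generous enough to include the biggest blasts. You can confirm that once by gating GC cells from all live events and backgating them onto scatter. If they fit, carry on as you are.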